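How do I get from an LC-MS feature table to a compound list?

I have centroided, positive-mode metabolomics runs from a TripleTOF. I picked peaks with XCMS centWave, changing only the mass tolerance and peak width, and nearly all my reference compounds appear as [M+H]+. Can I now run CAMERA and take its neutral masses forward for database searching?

Best answer: That list could omit many compounds you detected, perhaps half. CAMERA needs at least two related ions per mass, and centWave's default `prefilter = c(3, 100)` can remove most adducts and fragments while sparing [M+H]+.

Pick peaks again with `prefilter = c(0, 0)`. Group with `groupFWHM`, and relax or skip `groupCorr` if it separates true pairs. Find your references' companion ions in the raw spectra, then accept only settings that retain them. Evidence for this is limited and intensity scales vary, so compare your files with the prefilter on and off.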